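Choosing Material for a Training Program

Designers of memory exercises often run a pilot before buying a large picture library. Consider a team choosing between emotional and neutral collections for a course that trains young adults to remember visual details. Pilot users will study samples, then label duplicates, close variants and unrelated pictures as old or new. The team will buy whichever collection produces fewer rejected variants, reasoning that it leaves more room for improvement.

Rejections arise in two ways: a user recalls the original and sees a change, or the original never comes to mind. A forgettable collection can therefore look well mastered.

Run the pilot with "old," "similar" and "new" responses, defining "similar" as resembling a studied picture. Base the purchase on P(similar | variant) − P(similar | unrelated), calculated per user within each collection. Lower values indicate poorer discrimination. Keep P(new | variant) − P(new | duplicate) out of the decision, because it can reverse the ranking and lead the team to buy the wrong library.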